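Glance at the chromatogram, and you'd say that adding the enzyme HMGR makes engineered leaves produce more taxadiene, a drug precursor. You'd be wrong. The enzyme raises a native compound that leaves the column at almost the same moment and shares the main ions. A peak can grow because something else has moved in.

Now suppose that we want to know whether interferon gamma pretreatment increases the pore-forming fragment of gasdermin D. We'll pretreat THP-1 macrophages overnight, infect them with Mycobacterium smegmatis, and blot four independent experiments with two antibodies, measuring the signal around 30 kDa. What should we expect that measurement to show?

Once again, we're letting location stand for identity, and whatever arrives nearby will be added in. The gel is our column, and the antibodies are our shared ions. So expect a number that may be too high. If interferon happened to increase only a neighbouring fragment, we would announce activation that never occurred, and all four experiments could agree.

There can be such a neighbour. After mycobacterial infection, THP-1 cells can display two bands at 30–32 kDa, each recognised by two different antibodies. Only the upper matches the pore-forming fragment, and what the lower does is unknown. So give some differentiated THP-1 cells 100 ng/mL LPS for four hours, then 20 µM nigericin for half an hour. Put that lysate on the same 12% Bis-Tris gel, resolve the pair, and measure only the band level with the control.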